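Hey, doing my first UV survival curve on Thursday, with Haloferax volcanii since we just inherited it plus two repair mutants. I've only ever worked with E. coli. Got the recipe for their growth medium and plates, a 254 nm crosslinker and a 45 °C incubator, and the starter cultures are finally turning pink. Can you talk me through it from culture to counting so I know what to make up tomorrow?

The big changes from E. coli are that the cells lyse in low salt and colonies take days. Tomorrow, make sterile 18% salt water (the salts in your medium) for all dilutions, plus broth and about 25 plates. Use detergent-free glassware, and check whether the mutants need supplements such as thymidine.

1. On Wednesday, subculture each strain at several dilutions and shake at 45 °C, aiming for an OD650 near 0.4 on Thursday. Doubling takes roughly three hours, and mutants may be slower.
2. Make tenfold dilutions in salt water down to one in a million.
3. Spot 10 to 20 µl of each onto well-dried plates, with all three strains on each plate and triplicate plates per dose. Let the spots soak in.
4. Warm up the crosslinker, then irradiate with lids off. Try 0, 10, 25, 50, 100 and 150 J/m² as a pilot. Many displays use units of 100 µJ/cm², which equals 1 J/m².
5. Work in dim light and wrap the plates in foil immediately, because photoreactivation can hide a repair defect.
6. Incubate at 45 °C in sealed bags so the salt doesn't crystallise. Count at four to five days and again at seven.

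Divide each strain's CFU per ml by its unirradiated value and plot survival on a log axis against dose.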